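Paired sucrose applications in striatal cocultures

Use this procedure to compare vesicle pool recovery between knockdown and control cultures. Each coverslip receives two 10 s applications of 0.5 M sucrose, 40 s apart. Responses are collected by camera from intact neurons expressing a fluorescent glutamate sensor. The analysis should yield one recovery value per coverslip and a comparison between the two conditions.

In whole-cell recordings, sucrose can raise access resistance and shrink a large second current, so resistance has to be measured before each application. These responses are optical, and no current passes through a pipette. The ordinary ratio is appropriate.

1. Select regions from the first response and keep them for the second, so that both measurements describe the same synapses.

2. Align the frames and confirm focus, because hypertonic solution shrinks cells and can shift boutons.

3. Subtract background and express each response relative to its preceding baseline. Use an unstimulated recording to check for bleaching, which could distort the later response.

4. Integrate both responses over matching windows, treating any plateau identically, so that analysis choices favor neither one.

5. Divide the second integral by the first and average within each coverslip, since neighboring boutons are not independent samples.

6. Compare knockdown with control across independent cultures, and report recovery of the sucrose-evoked signal at 40 s. Calling this an absolute refilled fraction would additionally require complete depletion and a sensor response proportional to release.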